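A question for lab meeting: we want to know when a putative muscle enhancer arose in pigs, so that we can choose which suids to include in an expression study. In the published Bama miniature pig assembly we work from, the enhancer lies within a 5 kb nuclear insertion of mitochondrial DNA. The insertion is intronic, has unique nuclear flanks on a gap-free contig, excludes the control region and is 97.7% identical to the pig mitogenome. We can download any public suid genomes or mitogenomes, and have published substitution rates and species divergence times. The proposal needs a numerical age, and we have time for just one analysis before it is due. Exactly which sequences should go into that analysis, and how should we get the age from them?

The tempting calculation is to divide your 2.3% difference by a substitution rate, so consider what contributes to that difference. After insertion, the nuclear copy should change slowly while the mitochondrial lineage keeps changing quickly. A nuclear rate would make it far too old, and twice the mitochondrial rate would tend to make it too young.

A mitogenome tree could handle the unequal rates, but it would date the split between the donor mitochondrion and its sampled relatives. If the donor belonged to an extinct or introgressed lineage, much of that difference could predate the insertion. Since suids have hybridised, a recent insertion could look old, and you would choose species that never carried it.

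There is also the question of whether that 2.3% is real. Unique flanks establish where the insertion sits, but which reads supplied its middle? Mitochondrial DNA is far more abundant than any nuclear locus, and its reads could align there and outvote the true bases during assembly or polishing. The contig would remain gap-free while the insertion looked too young.

This is a risk, and nothing you have given me shows whether Bama is affected. Other assemblies can show it, because slowly changing copies of one insertion should have nearly equal identity to the mitogenome. If they gave about 90%, for example, the Bama date would be four or five times too young.

I would use the flanks to collect the whole locus from independent Asian and European pig assemblies and other suids, and align those copies with the corresponding mitogenome segments. Compare their identities, set aside any unusually mitochondrial copy, and take the consensus of the rest. Divide its corrected distance from pig mitochondrial DNA by the mitochondrial plus nuclear rate. Report a range, and check it against the split times of species carrying the insertion. I trust this considerably more than Bama alone, although the date will be approximate.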